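Tools aimed at a whole population usually miss some members, making that population look less important than it is.

Neuroscientists meet this when they inject tracer to find mouse cortical neurons with descending axons. A small dose misses the oldest neurons. Call everything unstained a different type, and the types can appear to be born in the wrong order.

Cardiologists meet it when sorting activated fibroblasts from freshly injured mouse hearts. Their fluorescent reporter, probably slow to catch up, overlooks most activated cells. These land in the control tube and blur the comparison.

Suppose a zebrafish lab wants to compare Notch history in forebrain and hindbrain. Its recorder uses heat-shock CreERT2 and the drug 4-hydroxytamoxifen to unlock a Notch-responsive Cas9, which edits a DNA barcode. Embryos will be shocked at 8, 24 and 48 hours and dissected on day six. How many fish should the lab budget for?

That calculation assumes every cell can register a signal. Cells that cannot will shrink any true gap. Here, those with Cas9 still locked are the unstained neurons and dark fibroblasts, so both regions will read low. More fish would only measure the underestimate more precisely.

Improve the recording first. On the little evidence available, three scattered shocks scarcely exceed the fifth of barcodes edited by one. Frequent pulses reach about four fifths without detectable extra mortality.

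Give 35 minutes at 37°C at eight hours, then keep embryos in 10 µM drug. From 24 hours, cycle them individually in PCR tubes 16 times, 25 minutes at 37°C and 45 at 28.5°C. Deletions will be larger, so retain short amplicons, and calculate fish numbers from the variation in a cycled pilot.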